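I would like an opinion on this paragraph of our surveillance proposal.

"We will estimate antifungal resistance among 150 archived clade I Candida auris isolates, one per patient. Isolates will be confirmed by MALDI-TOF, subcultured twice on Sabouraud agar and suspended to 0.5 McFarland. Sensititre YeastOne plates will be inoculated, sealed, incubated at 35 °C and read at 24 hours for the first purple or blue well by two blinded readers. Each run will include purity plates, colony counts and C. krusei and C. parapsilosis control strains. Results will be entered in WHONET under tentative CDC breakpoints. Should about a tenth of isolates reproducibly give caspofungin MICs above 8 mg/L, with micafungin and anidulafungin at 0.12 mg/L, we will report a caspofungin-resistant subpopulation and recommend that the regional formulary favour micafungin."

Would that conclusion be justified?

The proposed pattern makes me ask whether the three echinocandin readings measure the same thing. Misidentification, mixed cultures and heavy inocula could all raise MICs, but MALDI-TOF, purity plates and colony counts address those. One isolate per patient prevents duplicate counting, although related isolates could still share a trait.

Biologically, the split is suspicious. These drugs all inhibit glucan synthase, and established resistance in C. auris usually comes from FKS1 hotspot mutations. Such mutations can affect the drugs unequally, but I would expect one that pushes caspofungin above 8 mg/L to raise the other two appreciably. Values of 0.12 mg/L suggest that the target remains sensitive.

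Caspofungin is also particularly prone to causing paradoxical growth in C. auris. At high concentrations, cell wall stress responses, including increased chitin synthesis, allow susceptible cells to persist and grow. YeastOne detects metabolism through a colour change, so surviving cells can keep wells pink. Reading the first purple or blue well would protect against regrowth beyond a clear zone of inhibition, but not when residual growth keeps the whole row pink. That would be recorded as above 8 mg/L. Blinded readers would agree and repeats would reproduce it, while the control strains could pass because they need not share this response. The tentative CDC breakpoint cannot distinguish that behaviour from resistance either.

I therefore think the conclusion would not be justified, and I am fairly confident that the main risk is reporting an assay effect as a resistant subpopulation. I would make two changes. First, sequence FKS1 in the discordant isolates before classifying them, treating wild-type isolates with low micafungin and anidulafungin MICs as probably showing paradoxical growth or tolerance. Second, base the resistance estimate on micafungin and anidulafungin, supported by that sequencing, and remove the formulary recommendation. Micafungin may be a reasonable choice on other grounds, but these caspofungin readings would not show that it treats patients better.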